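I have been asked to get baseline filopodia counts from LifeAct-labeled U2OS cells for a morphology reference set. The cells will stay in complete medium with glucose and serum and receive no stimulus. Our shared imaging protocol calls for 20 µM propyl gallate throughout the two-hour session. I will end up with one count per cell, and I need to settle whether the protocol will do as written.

These cells are fed and unstimulated for the whole session, and that decides it. Propyl gallate would worry me if I were taking away glucose and serum, because in starved U2OS cells it pushes filopodia number above what starvation alone produces. For a test of ROS dependence under those conditions, I would use catalase. In fed, resting U2OS cells, however, two hours at 20 µM leaves filopodia unchanged, so my baseline will not be inflated. I will follow the protocol as written, keep the propyl gallate, and count as usual.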